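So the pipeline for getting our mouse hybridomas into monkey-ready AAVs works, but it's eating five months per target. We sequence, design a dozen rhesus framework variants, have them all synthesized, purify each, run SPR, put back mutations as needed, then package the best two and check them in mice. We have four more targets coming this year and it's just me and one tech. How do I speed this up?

Skip grafting and pilot simple chimeras. Unchanged mouse variable domains can express for many months in macaques without immunosuppression. The familiar failures involve heavily mutated HIV antibodies, which can overstate the risk.

1. Sequence all four targets' hybridomas together, favoring good binders near germline.
2. Order them already cloned on rhesus IgG1-LS (for depletion), with three miR-142 target sites to limit expression in antigen-presenting cells.
3. Check cassette expression and binding in 1 to 3 mL Expi293 cultures.
4. Outsource AAV9 packaging and run one mouse study. Book those slots now.
5. Pilot intramuscularly in a few seronegative monkeys, since this may not hold for every antibody, particularly against abundant targets.

Expect roughly two to three months to vector.

Graft only if rising anti-drug antibodies accompany collapsing levels and loss of effect. Then pair three heavy and three light chains with likely back mutations included, rank day five supernatants against the chimera by expression and Fc capture SPR off-rate, and purify only the best two.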